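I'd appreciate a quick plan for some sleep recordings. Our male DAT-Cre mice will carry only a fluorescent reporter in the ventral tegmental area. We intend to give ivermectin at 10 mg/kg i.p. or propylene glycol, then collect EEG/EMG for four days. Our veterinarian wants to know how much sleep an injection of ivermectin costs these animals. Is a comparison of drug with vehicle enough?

Yes. That comparison misleads when ivermectin is used to open GluCl and the sleep change is credited to silenced neurons, because 10 mg/kg increases wakefulness and reduces NREM and REM in such males without a working channel. Your mice carry only a reporter, and the drug's own effect is exactly what you want to measure.

Record a baseline day, randomize the mice to drug or vehicle, and inject equal volumes at the same circadian time. Keep your dose, and report the differences in wake, NREM and REM with confidence intervals.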